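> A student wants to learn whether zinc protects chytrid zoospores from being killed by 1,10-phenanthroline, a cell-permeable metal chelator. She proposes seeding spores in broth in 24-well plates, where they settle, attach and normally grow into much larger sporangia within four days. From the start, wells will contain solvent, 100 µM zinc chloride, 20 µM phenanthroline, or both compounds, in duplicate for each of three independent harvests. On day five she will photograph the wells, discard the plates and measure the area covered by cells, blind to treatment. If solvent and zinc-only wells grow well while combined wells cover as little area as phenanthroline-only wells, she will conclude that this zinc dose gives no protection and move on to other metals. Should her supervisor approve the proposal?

She is asking about killing, but measuring area, and most of that area comes from spores enlarging into sporangia. I need to work out what could leave the combined wells as bare as the chelator wells.

Zinc toxicity or a poor harvest could, but her zinc-only and solvent wells would expose those. The extra chloride is trivial in broth. Too little zinc is possible if the broth binds it, although she has a fivefold excess and limits her conclusion to this dose. A toxic complex of zinc and phenanthroline is conceivable, but if it killed the spores, her verdict of no protection would still stand.

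What else separates the combined wells from healthy controls? Phenanthroline is known to bind iron and copper too. Excess zinc may occupy enough of it to restore everything, in which case she will see growth. But zinc might relieve the lethal injury while the remaining chelation, or the complex itself, prevents enlargement. The compounds stay in throughout, so that arrest could last all five days. Small living cells and small dead cells would then cover almost the same area. Blinding and three harvests would faithfully reproduce the ambiguity, and she would discard the plates and abandon a metal that had kept the spores alive.

Could the photographs separate these outcomes? I doubt it, because a settled spore has stopped swimming anyway, and a dead one can keep its outline. Attachment does offer a cheap test, though, since she can change the medium and keep the cells. Survivors should resume growing once the compounds are gone.

I cannot say that arrest is the likeliest outcome, but I am quite sure that her negative result would not exclude it. The supervisor should approve with a changed ending. After the day-five photographs, she should gently rinse all wells, spinning down and returning any loose cells, add plain broth, and photograph again four or five days later. Better recovery in combined wells than in phenanthroline-only wells would mean protection. If neither recovers, she can move on.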